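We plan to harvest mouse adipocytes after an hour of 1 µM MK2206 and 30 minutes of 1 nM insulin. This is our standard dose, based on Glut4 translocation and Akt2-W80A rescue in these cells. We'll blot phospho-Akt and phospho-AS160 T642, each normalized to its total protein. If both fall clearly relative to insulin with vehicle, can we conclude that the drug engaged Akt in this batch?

Uneven loading needn't trouble you, since each band has its own total-protein reference.

I pause whenever upstream signals are used to judge a treatment, because they can suggest more downstream function than survives. With MK2206, considerable AS160 phosphorylation can remain when translocation is gone, so people who insist on an empty lane may overdose. The mismatch is unexplained and reports are mixed, which is why each lab should check its dose by translocation and resistant-mutant rescue.

But that trouble begins only when a band is asked to measure function. Your dose already rests on those tests, and your present claim concerns Akt engagement, which is what these blots are good for. So yes, run them as planned, and report a clear fall in both as evidence of engagement, even if some phospho-AS160 remains.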